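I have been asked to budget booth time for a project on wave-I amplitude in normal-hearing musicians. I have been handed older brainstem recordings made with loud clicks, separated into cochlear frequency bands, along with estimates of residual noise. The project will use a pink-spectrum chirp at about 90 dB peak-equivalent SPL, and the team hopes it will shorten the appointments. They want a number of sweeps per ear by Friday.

Required sweeps scale with 1/amplitude², so everything hangs on the gain I assume. I could align the old click bands and sum them, but that would overpromise. Loud chirps also shrink basal responses, probably by staggering the on-frequency and low-frequency drives that reach the base together during a click. Pink weighting deepens that loss without raising the percentage apical gain. Even wave V benefits less than with white, and wave I depends more on the base.

I will budget no saving over a pink click and propose white chirps as an alternative. The evidence is thin, so I need a pilot.

I will record spectrum- and energy-matched clicks and chirps of both colors at our level, in quiet and in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. After subtracting successive responses and aligning each band's pair, I will integrate absolute amplitude over about 2–5 ms and bootstrap 100 × (chirp − click)/click over participants.

Once those bands account for the broadband result, I will multiply the click sweep count by (click amplitude/chirp amplitude)², using broadband values and assuming equal noise.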